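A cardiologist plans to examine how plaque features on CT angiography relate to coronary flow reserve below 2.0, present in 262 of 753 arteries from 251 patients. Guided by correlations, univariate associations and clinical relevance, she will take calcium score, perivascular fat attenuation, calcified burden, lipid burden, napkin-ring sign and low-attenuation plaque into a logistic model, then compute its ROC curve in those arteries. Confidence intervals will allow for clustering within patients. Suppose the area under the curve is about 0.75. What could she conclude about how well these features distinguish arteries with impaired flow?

An area under the curve of 0.75 means that a randomly chosen artery with flow reserve below 2.0 will receive a higher model score than a randomly chosen artery with preserved reserve about three times in four.

Because the model is fitted and scored on the same arteries, some of that performance could reflect chance patterns. This becomes serious when there are few events relative to the number of coefficients. Here she has 262 affected and 491 unaffected arteries for six predictors, or about 44 events per predictor. Arteries from one patient are not independent, but even halving the effective sample would leave more than 20. Screening the features beforehand adds a little optimism, although choosing among a modest set of established plaque measures leaves limited room to fit noise. As a rough estimate, the area would be inflated by 0.01 to 0.02, and a value of 0.73 or 0.74 would be interpreted in the same way.

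Her cluster-adjusted 95% confidence interval is likely to extend roughly 0.04 to 0.05 on either side, well clear of the chance value of 0.5. Scores in the two groups will still overlap considerably, so any single cutoff will misclassify a fair number of arteries.

She can conclude that the six features together distinguish arteries with impaired flow reserve moderately well in this population, with an area under the curve of about 0.75.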